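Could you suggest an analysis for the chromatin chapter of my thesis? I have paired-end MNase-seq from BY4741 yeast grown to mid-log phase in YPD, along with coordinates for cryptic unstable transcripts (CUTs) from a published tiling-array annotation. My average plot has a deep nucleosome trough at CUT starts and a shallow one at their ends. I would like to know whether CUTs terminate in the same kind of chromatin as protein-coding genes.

First find out which entries produce that shallow trough. CUTs are defined by accumulating when Rrp6 is lost, and an array list may include transcripts that barely do. Stable transcripts have 3′ nucleosome depletion, so a misclassified minority could supply your whole dip.

1. Obtain replicated, strand-specific RNA-seq from wild-type and rrp6Δ BY4741 in mid-log YPD. Normalise coverage per ten million mapped reads and average the replicates.

2. Calculate (mutant + 1)/(wild type + 1) at every nucleotide. Confirm entries with sustained elevation of about twofold or more.

3. If possible, call CUTs afresh from this ratio with a hidden Markov model favouring long runs. Remove snRNAs, snoRNAs, rRNAs and genotype artefacts. Merge same-strand fragments within 450 bp, or set the gap by RT-PCR. Discard calls under 100 nucleotides or in the lowest third of nonzero mutant coverage. Match calls to entries by overlap of at least 25% of either length.

4. Compare coverage and fold change between groups. Good coverage without accumulation argues against membership, although another nuclease might degrade that RNA. Poor coverage leaves an entry undecided.

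5. Plot the full, confirmed and unconfirmed sets separately in unscaled 500 bp windows around each end, alongside coding genes and stable noncoding transcripts. This is the comparison that matters most, so repeat it at nearby cutoffs.

6. Describe CUTs from the confirmed set. If the dip is concentrated in unconfirmed entries, do not attribute it to CUTs. If it persists in confirmed ones, examine neighbouring genes and MNase bias.

7. Check your boundaries against independently mapped ends, and try a second strain if you can.

Imprecise or variable ends can blur real depletion, so report a flat curve as showing "no well-defined 3′ depleted region". Evidence for this artefact is limited and establishes no mechanism, so let your own split plots decide.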